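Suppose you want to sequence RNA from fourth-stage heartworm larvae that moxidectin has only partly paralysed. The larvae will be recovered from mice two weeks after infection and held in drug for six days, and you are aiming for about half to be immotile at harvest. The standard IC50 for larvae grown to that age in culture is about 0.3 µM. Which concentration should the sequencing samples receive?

Choose the dose from the response of the mouse-derived larvae themselves. Their moxidectin IC50 lies in the tens of micromolar, over a hundred times the culture value. At 0.3 µM, you would be sequencing larvae far short of the paralysis you meant to study.

Before allocating the batch, set aside a few larvae and an age-matched cultured group. Expose both for six days to vehicle and to 0.3, 3, 30 and about 100 µM moxidectin. Keep the solvent concentration equal throughout, and omit any dose that precipitates. Score the fraction immotile, and find the doses on either side of 50% in the mouse-derived group.

Next, fill in that interval. A reasonable starting series is 0.3, 3, 10, 30, 60 and 100 µM. Its top dose clears the expected IC50 only narrowly, so add 200–300 µM if the drug remains in solution. If no usable dose stops half the larvae, record the IC50 as above the highest one and revise the target.

Otherwise, treat the sequencing samples at the concentration that immobilises about half of the mouse-derived larvae, with vehicle controls from the same harvest.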